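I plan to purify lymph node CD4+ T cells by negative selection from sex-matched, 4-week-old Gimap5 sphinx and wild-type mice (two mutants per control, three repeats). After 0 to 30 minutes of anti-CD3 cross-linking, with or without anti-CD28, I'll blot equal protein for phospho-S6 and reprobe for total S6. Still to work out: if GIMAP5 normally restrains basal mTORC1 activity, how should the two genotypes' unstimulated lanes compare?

Let's start with what the band measures. Phospho-S6 over total S6 reports phosphorylation averaged across all the cells we lyse, largely through mTORC1 and S6 kinase. RSK can also phosphorylate Ser235/236, so Ser240/244 is our cleaner readout. Resting wild-type cells should give a faint band, leaving room to see an increase.

Could the cell mixture give us the same signal? Different receptor clones alone should matter little, since we average over many and the zero-minute lanes receive no stimulus. Subsets matter more, because sphinx mice become lymphopenic and accumulate activated or memory-like CD4 cells. Even if GIMAP5 had no direct role, enough of those could raise phospho-S6. Using four-week-old mice limits this without eliminating it. To overturn our prediction, though, the mixture would have to lower the mutant signal, and the expected shift would raise it.

So we should expect stronger phospho-S6 relative to total S6 in the unstimulated mutant lanes, with little in wild type. The gap may narrow after cross-linking as wild-type cells respond. That result would fit GIMAP5 restraining basal mTORC1. To claim that the difference holds within comparable cells, we would add phospho-S6 flow cytometry gated on CD44-low, CD62L-high cells.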